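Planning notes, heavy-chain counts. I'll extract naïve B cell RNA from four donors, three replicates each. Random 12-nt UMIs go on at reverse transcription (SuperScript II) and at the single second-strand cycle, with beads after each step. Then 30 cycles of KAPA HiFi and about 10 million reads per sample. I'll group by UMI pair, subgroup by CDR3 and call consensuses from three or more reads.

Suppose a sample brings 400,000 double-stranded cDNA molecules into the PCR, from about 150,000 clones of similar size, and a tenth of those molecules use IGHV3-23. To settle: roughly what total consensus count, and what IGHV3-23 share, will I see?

Each tagged cDNA molecule should give one consensus, so the count follows the 400,000 molecules, with each clone contributing two or three on average. Ten million reads gives about 25 per molecule. Even with uneven amplification and some read filtering, most families will clear three reads.

Could different molecules share a tag pair and be merged? Two random 12-mers give 4^24, or about 3 × 10^14, combinations. My 400,000 molecules form about 8 × 10^10 possible pairs, so I expect roughly 0.0003 collisions per sample. Even if biased oligo synthesis shrank the effective tag space a thousandfold, that would be less than one. Colliding molecules would also need the same CDR3 to stay merged after subgrouping. Collisions are therefore negligible for both the total and V gene usage.

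I should see close to 400,000 consensuses, probably a little fewer because of low-read families. That cutoff should affect V genes about equally, leaving IGHV3-23 at about 10%, or close to 40,000 sequences.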